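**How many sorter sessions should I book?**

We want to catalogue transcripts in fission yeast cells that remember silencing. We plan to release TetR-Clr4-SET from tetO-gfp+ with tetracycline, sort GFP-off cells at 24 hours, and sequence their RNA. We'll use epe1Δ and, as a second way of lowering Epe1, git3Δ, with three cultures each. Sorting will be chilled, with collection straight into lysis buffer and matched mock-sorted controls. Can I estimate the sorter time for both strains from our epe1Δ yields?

**Best answer**

Sorting stress is the usual concern, but your chilled handling and mock-sorted controls already address it.

I'd question the assumption that changing an upstream regulator is equivalent to removing its target. A signaling pathway has other outputs, so it can alter the state you begin with. Cells selected at the end then needn't have the history you assign to them.

Here the regulator is Git3, and the starting state is silencing while the tether is still bound. Your epe1Δ cells start silenced and stay mostly off for 24 hours. Their yield is no guide to git3Δ, where you could run short of cells, or sequence a "memory population" that was never properly silenced.

Although git3Δ lowers Epe1 and increases spreading at a native boundary, it weakens tetO-gfp+ silencing before any tetracycline is added. Low glucose does so too, and the cause is unknown. The evidence is limited, so measure the defect before booking. Run untreated cultures, set the off gate at the 99th percentile of GFP-negative cells, and compare whole distributions with silenced wild-type and unsilenced controls. If git3Δ is shifted, dividing by its starting off fraction won't make its chromatin comparable. Report an initial silencing defect, leave its inheritance unresolved, and book the memory sorts for epe1Δ alone.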